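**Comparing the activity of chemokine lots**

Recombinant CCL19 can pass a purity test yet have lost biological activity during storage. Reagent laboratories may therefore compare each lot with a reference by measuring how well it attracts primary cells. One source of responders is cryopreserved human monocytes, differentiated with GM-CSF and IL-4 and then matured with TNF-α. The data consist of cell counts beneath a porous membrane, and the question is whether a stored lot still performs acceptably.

A sensitive assay needs responders rich in CCR7, so exposure to IL-4 should end when differentiation does. Using one medium throughout seems a good way to standardize, but IL-4 counteracts TNF-α and can leave only a third to a half as much surface receptor. The resulting weak signal makes sound and deteriorated lots harder to distinguish.

Harvest the whole immature population, including suspended cells, and remove the spent medium by centrifugation. Follow with two or three high-volume rinses in RPMI lacking cytokines. Thoroughness is essential, as inhibition persists down to at least 1 ng/mL. Transfer the cells into IL-4-free RPMI containing 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL for two days.

Test lot and reference dilutions for five hours across 8 µm membranes in RPMI with 1% human albumin, including a 500–1000 ng/mL positive control. Correct every cell batch for its own spontaneous migration.

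Independent confirmation is scarce, so qualify each donor by maturing parallel cultures with and without IL-4. Little CCR7 benefit should be expected when LPS or CD40L is the stimulus.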